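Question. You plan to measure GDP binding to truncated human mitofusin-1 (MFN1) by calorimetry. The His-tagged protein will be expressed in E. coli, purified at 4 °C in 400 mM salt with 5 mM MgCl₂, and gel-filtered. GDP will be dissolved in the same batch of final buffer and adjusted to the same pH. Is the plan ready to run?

Model answer. Spurious heat from mismatched solutions is the usual concern, but protein and ligand share their buffer and pH.

A subtler issue is that the protein is made in cells containing the ligand to be tested. If that supply survives purification, a later addition finds little left to do. A shortened DNA-unwinding enzyme, for example, can work without added ATP, probably because it brings bound nucleotide along.

Such carryover requires release to be slow enough to outlast the washes. That holds for truncated MFN2, which leaves these buffers occupied and mostly dimeric, and needs magnesium-free purification in 0.8–1 M NaCl. This experiment, however, uses MFN1, which releases GDP roughly thirteen times faster and for which the ordinary preparation works.

The plan is ready. Keep 400 mM salt and 5 mM MgCl₂, gel-filter, and titrate as proposed.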